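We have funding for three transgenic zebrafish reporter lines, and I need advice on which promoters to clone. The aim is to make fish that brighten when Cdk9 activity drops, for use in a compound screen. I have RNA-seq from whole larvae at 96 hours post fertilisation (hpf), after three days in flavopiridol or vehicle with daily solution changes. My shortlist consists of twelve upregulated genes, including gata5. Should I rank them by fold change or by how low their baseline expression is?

Before ranking them, find out whether any of these genes rises when Cdk9 activity first drops. Your larvae may no longer have been inhibited at harvest. Despite daily dosing, polymerase II Ser2 phosphorylation can be back to normal by 96 hpf, with extra Cdk9 protein present and gata4 above control after an earlier dip. A promoter chosen at that stage could give you a fish that dims when you expect it to brighten.

1. Postpone cloning and repeat the exposure. Freeze drug and vehicle siblings for both RNA and protein after 2, 6, 24, 48 and 72 hours.
2. Probe every lysate for phospho-Ser2, Cdk9 and a loading control. Where an antibody is available, include total polymerase II to account for changes in its abundance.
3. Plot normalised phospho-Ser2 as treated divided by age-matched vehicle. Values returning towards one point to adaptation. Plot Cdk9 too, although its response varies between labs and cannot settle the matter.
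4. Assay all twelve transcripts across the series, and classify each from the earliest samples with a ratio well under one. This decides the shortlist. Keep early risers, and set aside genes that fall first or rise only late. Do so even if phosphorylation never recovers, because in human cancer cells on other CDK inhibitors a transcript can bounce back within a day under continuing suppression.
5. Test the survivors with a genetic reduction of Cdk9, as the drug has other targets. Quantify the protein lost, since a weak depletion makes a negative result uninformative.

Then rank the remaining genes by early induction, accepting that none may qualify. Recovery timing is thinly documented, and whole larvae may not represent the tissue you will image, so check that tissue if possible. Until then, label the list as responses to prolonged exposure, possibly compensatory and possibly measured after activity returned.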